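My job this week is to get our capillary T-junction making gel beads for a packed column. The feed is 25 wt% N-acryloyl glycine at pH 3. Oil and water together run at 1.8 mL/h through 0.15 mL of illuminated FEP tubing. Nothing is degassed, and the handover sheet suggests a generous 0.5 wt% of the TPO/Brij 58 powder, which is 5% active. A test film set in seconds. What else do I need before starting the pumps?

First I should count what comes with the TPO: 0.5 wt% powder brings 0.475 wt% surfactant. Breakup at a T-junction depends on the capillary number, μU/γ, meaning oil viscosity times velocity over interfacial tension. Brij lowers γ, so I could get a thread and ragged sizes at otherwise sensible flows. The film says nothing about that.

Oxygen makes extra initiator tempting, but concentrated monomer can cure with about 0.001 wt% powder given enough time. I'll screen downward tenfold at a time on the photorheometer and keep the lowest dependable loading.

Time is what this rig lacks. Dividing 0.15 mL by 1.8 mL/h gives five minutes. I'll install 0.6 mL for 20 minutes, and more if ten film gel times exceeds that.

I'm borrowing numbers from a coaxial geometry, so I'll verify them by sizing 100 beads in oil, looking for a CV under 10%, and running FTIR. Turbidity or debris will send me to longer exposure first. Only if that fails, perhaps from a weak lamp or heavy oxygen ingress, will I raise the powder.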